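Tossing a dormant darkling beetle is meant to reveal whether it can fly. A capable beetle may do nothing, yet take off from a wet tile surrounded by water. The toss probably gives it no motive, whereas wetness does.

Similarly, a mouse pup placed on spotless bedding may freeze instead of approaching its anesthetized mother, probably because the surroundings are unfamiliar. Mixing in home bedding lets the approach show. Both tests seem to leave out a cue that the response needs.

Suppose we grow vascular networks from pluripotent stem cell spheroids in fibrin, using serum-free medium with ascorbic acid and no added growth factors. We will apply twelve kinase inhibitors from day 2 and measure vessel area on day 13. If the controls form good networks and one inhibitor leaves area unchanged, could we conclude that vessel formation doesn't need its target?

That would be a broad negative from one simplified setting, where a requirement can lie unexpressed.

| | Missing cue | False conclusion |
|---|---|---|
| Beetle | Wetness | Cannot fly |
| Pup | Home odor | Weak attachment |
| Spheroid | Added VEGF and FGF2 | Target is dispensable |

Unlike the frozen pups, your controls would look fine. Added factors favor outward sprouting over assembly inside spheroids, with little change in final network amount. Yet the Notch inhibitor DAPT abolishes vessels with them and leaves normal area without. Simply switching media won't do, because BMP inhibition costs more area in basal medium.

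Conclude only that area is spared in this medium. Test all twelve on days 2–12, both with and without 50 ng/mL VEGF plus 20 ng/mL FGF2. Compare each with vehicle in its own medium, and accept hits from either.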